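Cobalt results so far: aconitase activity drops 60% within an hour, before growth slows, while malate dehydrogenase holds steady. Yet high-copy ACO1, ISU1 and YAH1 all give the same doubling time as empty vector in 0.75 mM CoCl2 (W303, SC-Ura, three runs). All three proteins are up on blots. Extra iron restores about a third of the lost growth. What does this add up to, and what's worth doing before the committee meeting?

Cobalt probably hits Fe-S enzymes early, but none of those three proteins alone limits growth in W303. Extra Aco1 may simply lack clusters, and aconitase is largely dispensable on glucose with glutamate supplied. The host may also hide a rescue: extra Yah1 protects against copper in BY4741, where the respiratory regulator Hap1 is defective, but not in W303, which may have capacity to spare. Cobalt may differ. The iron rescue fits disturbed iron metabolism, though iron could also reduce cobalt uptake.

Before the meeting, in priority order:

1. Assay aconitase in the cobalt-treated overexpressors. Restored activity without better growth argues that the limit lies elsewhere, while low activity leaves the question open.
2. Retest the plasmids and empty vector in BY4741, at equal inhibition.
3. Measure cellular cobalt and iron by ICP-MS, with and without added iron. Unchanged cobalt argues against uptake competition.
4. Compare growth on glycerol/ethanol, where aconitase matters, retitrating cobalt first.
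5. Assay Leu1 to see whether damage extends to cytosolic clusters.

If time is short, do the first and present the overexpression as a well-controlled negative in W303 that doesn't exclude these targets. Propose a weakened yah1 allele as a more sensitive test.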